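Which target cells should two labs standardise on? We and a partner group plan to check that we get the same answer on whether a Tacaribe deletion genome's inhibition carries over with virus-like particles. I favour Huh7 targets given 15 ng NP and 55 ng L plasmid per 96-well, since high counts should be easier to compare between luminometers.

That helper dose brightens the wells but largely hides deletion genome interference, even with less minigenome in the supernatant. Both labs could reproducibly miss it. Run untransfected targets alongside, checking at each site that their weaker signal follows supernatant dilution and clearly exceeds no-L background and carried-over luciferase. If they are too faint, try scaling the producer helper dose by well area and titrating to the lowest readable level. Wherever untransfected targets give enough signal, make them your shared primary readout.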